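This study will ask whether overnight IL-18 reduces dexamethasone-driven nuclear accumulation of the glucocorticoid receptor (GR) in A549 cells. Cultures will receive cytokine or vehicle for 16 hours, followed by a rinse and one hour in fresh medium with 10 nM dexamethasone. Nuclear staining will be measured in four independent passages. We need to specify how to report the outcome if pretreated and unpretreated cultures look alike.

**Design rationale.** A rinse before the challenge can conceal inhibition by IL-1β, which clearly lowers nuclear GR in these cells only when it is present both beforehand and alongside the steroid. The cytokine under study is IL-18, which gives no clear inhibition of this readout in A549 cells even with sustained exposure. The planned rinse is therefore acceptable.

**Calculation.** Within each passage, we will express every arm as 100 × its nuclear intensity / steroid-only nuclear intensity. We will report the mean for the pretreated arm with a 95% confidence interval, treating passages as the replicates. Cytoplasmic and total GR will be reported alongside it.

**Controls.** Vehicle and cytokine-only wells will undergo the same medium changes as all others. Steroid alone must raise nuclear GR above vehicle for a passage to be interpretable.

**Interpretation.** The conclusion will cover nuclear GR under the tested conditions and will not extend to gene expression. A value near 100 will be reported as no clear inhibition by IL-18, without repeating the experiment on another schedule.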